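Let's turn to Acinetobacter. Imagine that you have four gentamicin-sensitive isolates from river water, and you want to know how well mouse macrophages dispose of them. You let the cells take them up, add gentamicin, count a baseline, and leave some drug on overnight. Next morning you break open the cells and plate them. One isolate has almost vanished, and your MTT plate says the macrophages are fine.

Did the macrophages kill it? Perhaps, but a bacterium that got out alive would have died in your medium, leaving the same empty plate. MTT won't tell you, because healthy neighbours drown out the occasional dying cell expelling its contents.

So give those bacteria somewhere safe to land. Two hours before harvest, rinse at least twice, plate the last rinse to check for stragglers, and feed with antibiotic-free medium. At harvest, collect all that liquid before any washing and plate it. Call the count S. Lyse the same well and call that count L.

Now rank by L over baseline, and write S/(S+L) next to it. If both are small, clearance is plausible. If the second is large, you can't call that isolate a poor survivor. Repeat at several times, since each collection misses earlier departures.

What if they divide after getting out? You'd overestimate release, and optical density could miss it. For every isolate, incubate supernatant without macrophages and plate timed samples. If numbers climb, collect sooner. Twenty minutes can be enough for Acinetobacter, but confirm that with yours.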